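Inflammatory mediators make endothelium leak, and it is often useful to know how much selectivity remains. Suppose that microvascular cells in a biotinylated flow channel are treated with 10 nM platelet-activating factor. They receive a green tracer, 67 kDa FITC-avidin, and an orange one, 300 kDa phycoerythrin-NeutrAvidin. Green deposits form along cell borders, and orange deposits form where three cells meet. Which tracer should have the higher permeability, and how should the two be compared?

Ranking by size breaks down when tracers cross by different routes. Polymer-coated streptavidin quantum dots, for example, appear to pass through cell bodies and can outrun a much smaller protein. Here, however, both tracers are proteins, and both deposit at junctions. The ordinary sieving argument therefore applies, and avidin should have the higher permeability. The confinement of the larger protein to three-cell corners fits its need for wider openings.

Proceed with the standard comparison. Establish without cells that each signal is linear and that the substrate will not saturate. Supply each protein at about 0.1 µM in 1% albumin, measure its luminal signal I₀, and follow its captured signal I at two-minute intervals for about twenty minutes, flushing before each image. Both signals must represent amounts in one segment. Obtain P = (dI/dt)(V/A)/I₀, where V/A = ab/[2(a+b)] for a channel of width a and height b.

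Finally, divide the avidin permeability by that of the larger protein. A ratio that falls relative to untreated channels indicates that the junctions have become less size selective.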